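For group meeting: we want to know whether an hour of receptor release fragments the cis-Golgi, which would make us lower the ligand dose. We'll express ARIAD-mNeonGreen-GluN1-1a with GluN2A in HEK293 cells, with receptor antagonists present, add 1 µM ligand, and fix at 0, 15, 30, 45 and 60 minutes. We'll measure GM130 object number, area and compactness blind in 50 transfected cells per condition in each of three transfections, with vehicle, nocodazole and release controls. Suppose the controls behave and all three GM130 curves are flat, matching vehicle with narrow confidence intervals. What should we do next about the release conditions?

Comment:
A flat curve only helps us if the cells we scored actually sent receptor through the Golgi. Green fluorescence reports GluN1-1a, which carries its own ER retention signal, so a cell that missed the GluN2A plasmid could dissolve its aggregates and still export very little. Enough such cells would dilute an effect. But cotransfected plasmids mostly enter the same cells, and our release controls are behaving, so a silent minority is unlikely to hide appreciable fragmentation within narrow intervals.

We should also consider what our baseline represents. Vehicle cells are holding aggregated protein in their ER, and HEK293 Golgi can look compact or untidy without any treatment. If the organelle were already dispersed, or too crowded to segment, further damage might not register. The nocodazole response answers this, because it shows that these cells have structure left to lose and that our measurements detect the loss.

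The ligand is an FKBP binder, which brings rapamycin and mTOR to mind, but ligands for this system are designed to work without recruiting mTOR. Besides, the comparison with vehicle captures the ligand and the cargo wave together, and that combination is what we intend to use. Likewise, the antagonists suppress any damage from receptor currents, but they belong to our working conditions, so their protection is a legitimate part of the answer.

Could we have missed something between fixations? The Golgi would have to break up and reassemble within fifteen minutes, almost in unison across cells, whereas receptor assembly and ER exit spread the traffic over a much longer period. GM130 would not reveal swelling confined to the trans side, but our dose decision concerns the cis-Golgi during this hour.

With that result across three blinded transfections, we can be quite confident that release causes no meaningful cis-Golgi fragmentation, and a lower dose would only risk weaker release. We keep 1 µM ligand for up to sixty minutes, with the same antagonists, and move on to the trafficking experiments.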